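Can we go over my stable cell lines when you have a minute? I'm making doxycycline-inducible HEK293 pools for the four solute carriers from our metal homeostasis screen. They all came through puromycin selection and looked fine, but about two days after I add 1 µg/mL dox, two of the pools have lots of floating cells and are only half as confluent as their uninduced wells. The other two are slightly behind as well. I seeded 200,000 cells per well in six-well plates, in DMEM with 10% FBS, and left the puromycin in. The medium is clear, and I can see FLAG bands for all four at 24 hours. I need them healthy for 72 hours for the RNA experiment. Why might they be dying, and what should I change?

My best bet is toxicity from overexpressing the carriers, since 1 µg/mL dox usually saturates induction and two pools suffer much more than the others.

1. Excess transport or membrane protein burden is likeliest. Try 0, 1, 3, 10, 30, 100 and 1,000 ng/mL dox, checking FLAG at 24 hours and viable counts at 72. Use the lowest dose giving clear expression with near-normal growth, and refresh it at 48 hours.
2. Dox itself could explain the mild lag, as it inhibits mitochondrial translation. Run empty-vector or parental cells through the same titration, without puromycin. If they stay healthy, the carriers are responsible. Keep this control for the RNA experiment.
3. Puromycin may add to the stress, so remove it a day or two before induction.

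If even low expression kills, compare a transport-dead mutant at a matched protein level. Healthy mutant cells would implicate transport, which is a useful result, and adjusting the relevant metal in the medium may rescue the pool. Equal toxicity points to protein burden, so use low-expressing clones or harvest at 24 hours, before death dominates the RNA profile.

Check your chosen dose by FLAG immunostaining, because a faint band from a pool can mean that only a few cells are expressing strongly.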